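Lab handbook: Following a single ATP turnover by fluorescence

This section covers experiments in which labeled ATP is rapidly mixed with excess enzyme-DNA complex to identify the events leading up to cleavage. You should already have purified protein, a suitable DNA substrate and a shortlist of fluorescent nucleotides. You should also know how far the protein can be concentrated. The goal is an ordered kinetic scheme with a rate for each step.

1. **Choose a label whose diphosphate Kd lies well below your post-mixing enzyme concentration.** Released product dims, which can cancel a conformational signal however bright the dye. Obtain Kd = koff/kon from kobs = kon[diphosphate] + koff, confirming koff by ADP chase. Rank labels by retention, [E]/([E] + Kd).
2. **Confirm hydrolysis and fast binding.** Binding must outpace the next step severalfold for the phases to separate.
3. **Maximize enzyme, with saturating DNA.** Keep at least a four- to fivefold excess over nucleotide to ensure a single turnover.
4. **Run a diphosphate control.** A matching endpoint supports the expected product complex.
5. **Measure cleavage and phosphate release.** Quench-flow and a biosensor show whether they track the slow phase, although equal rates cannot establish order.
6. **Repeat with similarly labeled ATPγS, verified to remain uncleaved.** Persistence suggests the change precedes cleavage. Require a saturating rate and persistence with one isomer, to guard against binding and label artifacts.
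7. **Model release if retention is poor.** An unseen step may still exist. Disregard the first rule when studying release itself.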